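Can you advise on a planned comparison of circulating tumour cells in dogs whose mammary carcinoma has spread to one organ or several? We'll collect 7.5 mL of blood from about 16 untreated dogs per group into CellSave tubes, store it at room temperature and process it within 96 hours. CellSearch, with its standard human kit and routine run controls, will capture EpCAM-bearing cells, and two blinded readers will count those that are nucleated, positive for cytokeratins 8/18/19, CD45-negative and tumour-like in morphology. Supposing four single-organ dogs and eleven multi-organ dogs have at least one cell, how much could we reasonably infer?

The main concern is whether human reagents could make normal canine blood cells look like tumour cells. The CD45 antibody may recognise dog leukocytes poorly, and routine run controls would not reveal this. However, a false cell must also survive EpCAM enrichment, stain for cytokeratins and look malignant to both readers. Cytokeratins are well conserved, and leukocytes generally lack them. To create the whole difference, such errors would also have to affect about seven more dogs in the multi-organ group, which is unlikely. Healthy dog samples would be a useful check on background.

Capture will also miss some cells, particularly those with little EpCAM. With identical handling, this should mainly lower detection in both groups, so a zero count does not establish absence.

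The supposed detection rates are 25% and 69%, a difference of about 44 percentage points, with a rough 95% interval of 10 to 67 points and a two-sided Fisher's exact p of about 0.03. This reasonably supports the conclusion that detectable circulating tumour cells are more common in dogs with multi-organ spread. The size of the association is imprecise and may reflect greater total tumour burden. It does not establish that these cells caused wider spread, predict survival or reliably stage an individual dog.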